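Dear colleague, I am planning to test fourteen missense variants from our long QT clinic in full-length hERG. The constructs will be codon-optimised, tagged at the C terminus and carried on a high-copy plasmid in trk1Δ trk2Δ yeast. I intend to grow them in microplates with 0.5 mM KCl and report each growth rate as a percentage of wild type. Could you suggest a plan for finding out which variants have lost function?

Choose the potassium level first, because at 0.5 mM even wild type will look inactive. It supports growth at 5 and 10 mM KCl, but not under 2 mM. Only one strain underlies those numbers and laboratories disagree, so check yours.

1. Titrate KCl in your strain and medium with replicate wild-type and empty-vector cultures.
2. Pick the widest repeatable gap where empty vector stays flat.
3. Confirm that a nonconducting mutant with normal surface expression fails there.
4. If it fails, and alleles of known function behave correctly, score your fourteen against all three controls.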